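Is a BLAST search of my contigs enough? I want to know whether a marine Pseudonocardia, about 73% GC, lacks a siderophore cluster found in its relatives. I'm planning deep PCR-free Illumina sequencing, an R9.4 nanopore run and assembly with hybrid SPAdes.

No. At that GC content, short-read-first hybrids can shed entire clusters and upwards of a tenth of the genome, even from excellent libraries. Reports from different labs are mixed, so check yours.

Run Canu on just the nanopore reads at around 70×, polish with Pilon, and compare the two assemblies by nucleotide alignment. Also map the raw long reads to a relative carrying the cluster. Call it absent only if both assemblies and those reads agree. If it stays unresolved, write "not detected in this assembly" and state your method.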